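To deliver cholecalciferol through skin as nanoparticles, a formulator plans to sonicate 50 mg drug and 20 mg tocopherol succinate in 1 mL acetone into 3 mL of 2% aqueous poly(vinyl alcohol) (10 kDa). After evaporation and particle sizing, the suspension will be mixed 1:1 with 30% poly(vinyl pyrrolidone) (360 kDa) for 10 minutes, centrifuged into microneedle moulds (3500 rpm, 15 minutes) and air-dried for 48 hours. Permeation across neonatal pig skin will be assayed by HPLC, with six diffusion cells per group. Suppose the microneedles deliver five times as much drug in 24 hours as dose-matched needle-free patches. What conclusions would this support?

My first question is whether the particles survive moulding, since they are sized before mixing, spinning and drying. They carry a stabilising coat of poly(vinyl alcohol), and mixing puts them in about 15% high-molecular-weight PVP, which is very viscous. Cholecalciferol is close to water in density, so I estimate that particles a few hundred nanometres across would move only micrometres to tens of micrometres during that spin. Drying concentrates them, but also progressively immobilises them in a polymer glass, with roughly 900 mg of PVP to 50 mg of drug. Some small clusters could form, but wholesale irreversible clumping seems unlikely. Redissolving an array and sizing it would confirm this easily.

I also wonder about 48 hours of air-drying, because cholecalciferol is sensitive to oxygen and light, and tocopherol succinate, with its phenol esterified, offers little antioxidant protection. Some loss is possible, so I would dry in the dark and base the dose on assayed content. However, needle-free patches cast from the same mixture undergo much the same exposure. To explain the result, they would have to retain only a fifth as much intact drug as the arrays, and I see no reason for that.

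I would therefore take the result at face value. The microneedles deliver about five times as much cholecalciferol from this nanoparticle formulation across neonatal pig skin in 24 hours as a needle-free patch does. That makes physical sense, because such a lipophilic drug tends to lodge in the stratum corneum, which the needles bypass. HPLC measures the drug regardless of its physical form, so the claim concerns cholecalciferol delivery in excised skin. Whether intact particles cross, whether nanosizing itself helps, and what blood levels would follow are separate questions.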